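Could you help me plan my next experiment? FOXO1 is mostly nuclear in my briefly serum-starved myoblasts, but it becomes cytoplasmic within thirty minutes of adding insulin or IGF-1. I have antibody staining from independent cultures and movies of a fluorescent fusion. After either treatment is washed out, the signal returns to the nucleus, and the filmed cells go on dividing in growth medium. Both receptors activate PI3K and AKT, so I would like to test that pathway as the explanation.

Go ahead with PI3K and AKT. Reasoning from a shared pathway becomes risky when treatments are killing the cells, because one death stimulus may release a protein selectively while another releases its neighbors too. That situation calls for imaging a related nuclear protein under each stimulus. Your cells receive survival signals, regain nuclear FOXO1 and keep dividing, so death-associated release is not a plausible explanation.

1. Pretreat with vehicle, a PI3K inhibitor or an AKT inhibitor. Then add insulin, IGF-1 or medium alone for thirty minutes.

2. Subtract background and calculate C/(C+N), using integrated cytoplasmic and nuclear FOXO1 intensities. Treat independent cultures as your replicates.

3. Confirm by immunoblot that each ligand increases FOXO1 phosphorylation at its AKT sites and that the inhibitors prevent this.

4. Compare your fusion with a version lacking those sites, expressed at a similar level.

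If the inhibitors and the mutations keep FOXO1 nuclear under both ligands, you can attribute both responses to AKT-dependent relocation.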